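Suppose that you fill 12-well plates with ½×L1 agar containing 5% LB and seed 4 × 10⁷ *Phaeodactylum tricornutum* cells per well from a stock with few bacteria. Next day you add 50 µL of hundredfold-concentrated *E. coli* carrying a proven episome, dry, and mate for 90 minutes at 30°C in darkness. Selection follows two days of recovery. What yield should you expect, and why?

Model answer. The recipients have a holding period before gene transfer. Conditions during such a period can leave a lasting physiological state, so correct mating conditions alone do not guarantee a normal yield. This diatom, grown on plain ½×L1, gives only about half the harvest, and half the exconjugants per cell, that it gives after growth with 5% LB.

That penalty arises when cells come to mating straight from unsupplemented medium. These cells grow in the mating wells themselves, which already contain LB, and in this format one day of growth works about as well as four. Their low bacterial load is also compatible with that medium. The procedure should therefore be run unchanged, with an expected yield of roughly 150–250 colonies per well.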